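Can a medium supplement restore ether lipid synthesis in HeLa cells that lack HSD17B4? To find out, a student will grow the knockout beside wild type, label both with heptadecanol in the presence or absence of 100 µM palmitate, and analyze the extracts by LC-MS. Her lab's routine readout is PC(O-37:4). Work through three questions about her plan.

**1. What is wrong with the routine PC readout?** It hides the rescue. Palmitate leaves the knockout's ether PC labeling unchanged while almost fully restoring ether PE labeling. In wild type, PC falls steeply and PE only slightly, so PC cannot prove pathway inhibition either.

**2. What should she report?** She should give PE(O-39:7) and PC(O-37:4) separately, each normalized to its class standard and protein, minus its heptadecanol-free vehicle background.

**3. What if only PE returns?** She should conclude that palmitate rescues ether PE.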